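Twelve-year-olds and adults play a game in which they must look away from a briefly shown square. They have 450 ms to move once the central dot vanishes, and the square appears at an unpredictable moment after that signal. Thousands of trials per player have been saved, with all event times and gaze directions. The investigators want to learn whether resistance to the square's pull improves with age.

Let t be saccade onset minus cue onset. Because "go" precedes the cue, t spans guesses, capture near 100 ms, and informed choices. If f(t) is the distribution of these times and a(t) is accuracy, then

overall accuracy = ∫ a(t) f(t) dt.

Timing, capture and lapses therefore all change the average. To remove f, keep the fast responses and estimate a(t) in sliding 30 ms bins. Compare the dips and the recovery to 75% between ages, taking lapses as one minus each group's plateau. Evidence across laboratories is mixed, so verify this shape in your players.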